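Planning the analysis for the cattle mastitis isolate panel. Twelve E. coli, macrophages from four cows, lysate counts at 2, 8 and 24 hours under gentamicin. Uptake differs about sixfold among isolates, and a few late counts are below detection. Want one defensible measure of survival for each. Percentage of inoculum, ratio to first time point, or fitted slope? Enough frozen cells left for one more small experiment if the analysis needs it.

Use the ratio to the first time point, as log10 of the 24-hour count over the 2-hour count. Percentage of inoculum confounds survival with your sixfold uptake differences, and a slope assumes steady exponential change, which three points can barely test. Call the ratio intracellular retention, since bacteria that exit alive into gentamicin also lower it.

1. Average technical replicates and calculate the ratio for each isolate within each cow, so that n is four.
2. Fit isolate as a fixed effect with cow as a block, and report each estimate with its 95% confidence interval, using Tukey adjustment for pairwise comparisons.
3. Treat counts below detection as censored, using Tobit regression with each ratio's own limit. With only a few, substituting the limit is a reasonable fallback if half the limit gives the same conclusions. Don't drop them, and report only an upper bound for any isolate undetectable in every cow.
4. Show the 8-hour ratio and uptake (2-hour count over inoculum) as secondary results.

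Plot retention against uptake first, remembering that the shared 2-hour count can itself create a negative correlation. If there's a strong trend, spend the cells on two high-uptake and two low-uptake isolates, with MOIs adjusted to match starting loads. Also confirm that all twelve are gentamicin susceptible, which costs no macrophages.

Before calling low retention clearance, check release in your highest and lowest isolates, as its importance in bovine cells is uncertain. Wash at 6 and 22 hours in separate wells, leave antibiotic-free for two hours, then plate last wash, supernatant and lysate. Shorten the window if counts rise in macrophage-free supernatant. A high supernatant share means clearance is unproven.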